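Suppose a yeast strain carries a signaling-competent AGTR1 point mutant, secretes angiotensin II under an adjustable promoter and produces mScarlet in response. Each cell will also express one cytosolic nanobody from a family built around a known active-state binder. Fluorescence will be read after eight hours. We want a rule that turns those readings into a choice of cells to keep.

Start with what produces fluorescence. As a rough model, output above baseline is proportional to N × A × C, where N is surface receptor number, A is the fraction activated by agonist, and C is coupling efficiency. A pocket binder should reduce C, which suggests keeping dim cells. But that inference holds N and A constant, and a cell expressing nanobody for hours need not.

Indeed, active-state nanobodies lift this mutant's agonist-driven output around two- to tenfold or more while basal output stays put. Surface receptor rises too, though whether chaperoning or higher agonist affinity drives the gain is unsettled. For the adenosine A2A receptor, the nanobody AD101 eliminates the response. The net direction must therefore be measured.

Express the known binder and an irrelevant nanobody separately in the screening strain. At zero, intermediate and maximal agonist, calculate

R = (fluorescence/density with binder) / (fluorescence/density with control).

R gives that binder's direction without identifying the responsible factor. For its relatives, keep bright cells if R with agonist reproducibly exceeds 1, and dim cells if it falls below 1. If R stays near 1, confirm expression and agonist response, then keep both tails separately.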